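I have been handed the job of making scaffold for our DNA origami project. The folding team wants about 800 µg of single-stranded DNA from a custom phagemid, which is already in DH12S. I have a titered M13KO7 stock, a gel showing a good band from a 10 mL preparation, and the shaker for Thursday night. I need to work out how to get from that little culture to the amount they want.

Most people would infect 10 mL again and pour it into a large volume of fresh medium. With this host and helper, that could leave me with no detectable scaffold. Yield follows the number of cells initially infected, so I cannot count on their descendants. Infecting at OD600 0.05–0.1 would likewise give several times less than waiting for 0.6.

A good 200 mL culture can supply over 300 µg, so I will grow three, plus a spare, in selective 2xYT at 37 °C. Each gets its own 2 L baffled flask for aeration.

At OD600 0.6, each needs helper pfu equal to multiplicity of infection × OD600 × 8 × 10⁸ × mL, or about 3 × 10¹¹ at a multiplicity of 3. Excess helper buys nothing. I will allow 30 minutes standing and 90 shaking, add kanamycin to 75 µg/mL, and shake overnight undiluted.

Results elsewhere are mixed, so before Thursday I will try early, late and diluted infections with our backbone, comparing proteinase K-digested particles from equal volumes on a gel.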